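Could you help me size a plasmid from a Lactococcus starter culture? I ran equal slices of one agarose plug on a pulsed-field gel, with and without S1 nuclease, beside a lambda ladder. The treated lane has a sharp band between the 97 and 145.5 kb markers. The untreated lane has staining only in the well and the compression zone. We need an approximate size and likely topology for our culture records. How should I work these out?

You can read this in the usual way, as circular plasmid DNA opened by S1, and size it against your ladder.

The troublesome pattern is a band at the same position with and without S1. In that case, a plasmid that migrates untreated can conceal a similarly sized circle that leaves the well only after digestion, and distinguishing them takes replicon-specific probes on a blot that includes the wells. Your untreated lane has no plasmid band, so that ambiguity does not arise.

1. Use an unsaturated image, and check that the markers on either side of your band are well separated and the lanes ran straight.
2. Measure the distance from the well to the center of the plasmid band and each nearby marker. Ignore the compression zone, where large DNA is unresolved.
3. Plot marker size against distance. Where the plot is locally straight, calculate size in kb as 97 + 48.5 × (d97 − d) / (d97 − d145.5). Here d is the distance your band traveled, and d97 and d145.5 are the distances of the two markers. If the plot bends, read the size from the curve.
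4. Round to about the nearest 5 or 10 kb. No correction for supercoiling is needed, because both the opened plasmid and the markers are linear.
5. Assign the likely topology as circular, since a linear plasmid of this size should also have entered the untreated lane.
6. File the image, digestion conditions and pulse settings with the statement "One plasmid band of approximately X kb appears only after S1 treatment, consistent with a circular plasmid."

Two circles of nearly equal size could still share the band, so an exact inventory would need a validated assembly. For the size and likely topology you want, this gel is enough.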